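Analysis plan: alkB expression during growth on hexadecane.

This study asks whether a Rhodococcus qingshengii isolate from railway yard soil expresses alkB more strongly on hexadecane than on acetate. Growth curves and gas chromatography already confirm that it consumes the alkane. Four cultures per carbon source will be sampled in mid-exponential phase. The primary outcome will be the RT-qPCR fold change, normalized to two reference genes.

Fold changes will be calculated only from intact RNA, which will be obtained enzymatically. Each drained 10 mg pellet will spend one hour at 37 °C in 100 µL of detergent-free lysozyme at 40 mg/mL, then go directly into a silica column kit's lysis buffer for purification. At this strength the enzyme dependably lyses Rhodococcus despite its mycolic acids. Steel bead beating and lysozyme followed by TRIzol are both excluded because they rarely deliver undegraded RNA. Since performance with our kit is unconfirmed, we will inspect every preparation on a gel.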